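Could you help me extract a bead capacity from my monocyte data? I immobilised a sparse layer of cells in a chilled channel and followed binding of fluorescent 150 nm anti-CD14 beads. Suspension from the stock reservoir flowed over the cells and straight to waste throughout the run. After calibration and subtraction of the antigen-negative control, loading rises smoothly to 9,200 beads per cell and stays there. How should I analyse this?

Nanobead binding can level off early when cells sit in one batch of suspension, possibly because the few beads that bind well get used up. Your cells received unused beads continuously, since the flow went straight to waste. Loading stopped despite that fresh supply, so depletion does not explain your plateau.

Go ahead with the standard analysis. Fit b(t) = A(1 − exp(−kt)) to the corrected counts, inspect the residuals, and report A, about 9,200 beads per cell, as the capacity of the exposed surface under your conditions. Estimate uncertainty from independent runs.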